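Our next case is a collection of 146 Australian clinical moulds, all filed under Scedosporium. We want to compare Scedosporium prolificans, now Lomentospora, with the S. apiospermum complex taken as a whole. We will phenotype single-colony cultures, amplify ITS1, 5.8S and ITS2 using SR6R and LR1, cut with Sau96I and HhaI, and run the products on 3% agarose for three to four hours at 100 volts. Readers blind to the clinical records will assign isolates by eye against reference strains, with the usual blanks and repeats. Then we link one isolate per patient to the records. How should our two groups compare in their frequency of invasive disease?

Your gel responds to the positions of restriction sites in the ITS amplicon, so I would first ask whether the two groups could give confusable patterns. Close relatives within the S. apiospermum complex can be hard to separate this way, but you are pooling them, so those mistakes cost nothing. Lomentospora has a substantially different ITS sequence, and its inflated conidiogenous cells and cycloheximide sensitivity give you independent checks. Small fragments may become faint or run off a short gel, but the larger bands, beside reference strains, should carry the distinction. Erasing a real clinical difference would take many errors across that boundary, which is unlikely.

The other readout is the clinical record, which responds to who was cultured and why. Both groups colonise damaged airways, and the apiospermum complex also turns up in ears and sinuses, so a positive culture cannot itself count as invasion. Use consistent criteria and judge the patient's whole episode, so that choosing an early sputum isolate does not hide a later bloodstream infection. A collection rich in haematology patients would favour invasive Lomentospora, while many airway isolates would dilute both proportions. That can alter the gap and prevents attributing it solely to virulence, but nothing described suggests selection strong enough to reverse it. If the groups really had the same frequency, blinded band reading would have no way to manufacture a systematic difference.

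I would expect invasive disease in a higher proportion of your L. prolificans patients than your S. apiospermum complex patients. The contrast should be clearest for bloodstream and disseminated infection, particularly with leukaemia, neutropenia or stem cell transplantation. The complex will still cause some invasive disease, but more of it should represent colonisation or localised infection. Your method is adequate for that comparison, using patients in each group as the denominators.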